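It is easy to mistake the photoacoustic spectrum of indocyanine green in fine PTFE tubing for that of dissolved dye. Its peak can lie about 20 nm too far towards the red, probably because much of the signal comes from dye aggregated on the plastic.

It is equally easy to read lead recovery on DNA-coated beads as proof that the sequence recognises lead. In dilute buffer, control DNA captures it too, since backbone and support offer plentiful sites. This measurement, and probably the dye's too, includes material lodged where nobody meant it to be.

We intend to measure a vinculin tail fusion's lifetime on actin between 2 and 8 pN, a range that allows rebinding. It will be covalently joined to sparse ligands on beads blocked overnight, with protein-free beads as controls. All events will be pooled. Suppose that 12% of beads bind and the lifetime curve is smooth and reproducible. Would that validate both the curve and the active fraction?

Once more, a solid is presumed to take up nothing by itself, although its many small attractions can do so quite reproducibly. The blocking layer stands in for the tube wall, and ligand-independent vinculin for sequence-independent lead. What is peculiar to force assays is that such beads can bind only once, probably because the adsorbed molecule is uprooted. Contributing few events, they may barely disturb the curve, yet each adds a whole bead to the active count. A handsome curve cannot vouch for the 12%.

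Prepare the equivalent of control DNA: beads without ligand, given the full vinculin fusion and otherwise identical treatment. Recount with a minimum of two loaded events per active bead, raising the minimum or improving washes if these controls reach it. Then rebuild the curve from repeat binders that always let go in a single step, gathering tens of events from each.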